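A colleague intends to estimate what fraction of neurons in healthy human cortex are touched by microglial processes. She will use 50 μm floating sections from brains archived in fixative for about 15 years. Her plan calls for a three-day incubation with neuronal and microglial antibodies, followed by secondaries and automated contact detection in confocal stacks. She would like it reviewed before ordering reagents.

Staining once and counting straight away risks scoring unlabeled processes as absent contacts. After years of fixation, human brain labels faintly or just at the surface with some antibodies. Additional rounds improve labeling at depth, with no retrieval or clearing required.

She should inspect both channels first. For a poor one, she should compare one against three 72-hour rounds on adjacent sections, renewing the primary at its normal dilution and applying secondary only afterward. Imaging settings must match, including for a no-primary control. If the cells emerge more clearly at the surface and center, she should adopt three rounds before counting contacts.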